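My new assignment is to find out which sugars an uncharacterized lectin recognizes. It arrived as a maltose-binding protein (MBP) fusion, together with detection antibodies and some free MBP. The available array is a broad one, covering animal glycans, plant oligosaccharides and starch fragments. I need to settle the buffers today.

The tag will bind those starch fragments. Maltose seems the natural blocker, yet even 10 mM can leave MBP on maltotriose and longer chains, which I might then credit to the lectin. Free maltotriose binds about sixfold tighter, so I'll use that: 10 mM for binding and 1 mM throughout washing.

These amounts rest on slim evidence. I'll verify them with matched free MBP, whose maltodextrin signals should vanish when competitor is added. Any true α-glucan binding might vanish too, so that question needs a different tag.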